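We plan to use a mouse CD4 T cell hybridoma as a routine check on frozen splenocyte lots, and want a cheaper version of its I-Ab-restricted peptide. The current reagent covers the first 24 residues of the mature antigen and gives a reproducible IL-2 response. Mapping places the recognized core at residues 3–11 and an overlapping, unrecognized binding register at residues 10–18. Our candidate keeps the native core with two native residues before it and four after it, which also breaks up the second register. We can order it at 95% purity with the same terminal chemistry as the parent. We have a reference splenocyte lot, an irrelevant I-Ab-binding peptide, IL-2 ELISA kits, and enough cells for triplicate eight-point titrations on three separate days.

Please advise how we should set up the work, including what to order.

Your candidate works out to residues 1–15, and I think it is very likely to stimulate the hybridoma. A common risk in shortening a class II peptide is losing flanking residues that the receptor contacts, but you retain the parent's entire N-terminal end, including its chemistry, and four residues beyond the core. Removing residues 16–18 should weaken the competing register, which would if anything favour recognition. Nor does 95% purity worry me for a titrated reagent, and the irrelevant peptide covers nonspecific stimulation.

What I would not take for granted is that a good response makes it a good check on frozen cells. For that, IL-2 has to fall when a lot is poor. The 15-mer may be more potent, so using it at the parent's concentration could saturate the response and let weak lots pass. Your titrations will expose that shift. They cannot show whether the 24-mer depends partly on uptake and trimming by healthy cells, while the shorter peptide loads directly onto surface I-Ab, even on damaged ones. The open class II groove may let both load directly, so this is only a possibility, but a healthy reference lot alone will not settle it.

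I would order a small batch of native 1–15 at 95% purity with matching termini, and run the planned three days of triplicate titrations against the parent at equal molar concentrations, with the irrelevant peptide alongside. Add a reference aliquot deliberately damaged by an extra, poorly controlled freeze and thaw, testing both peptides on it at a few mid-range doses. If the candidate responds reproducibly and shows that damage about as clearly as the parent, adopt it near its own half-maximal concentration.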